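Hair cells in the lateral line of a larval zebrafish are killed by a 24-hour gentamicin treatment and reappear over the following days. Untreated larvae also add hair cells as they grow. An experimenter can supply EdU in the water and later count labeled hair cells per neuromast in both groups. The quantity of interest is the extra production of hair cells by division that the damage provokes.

A hair cell is labeled only if an ancestor was in S phase while EdU was available. Let G be the surviving labeled hair cells produced by growth, and R those produced by the injury response. Assuming similar growth, controls show G and treated larvae show about G + R.

Now set drug addition at hour 0. Death begins during exposure, and proliferation peaks roughly 12 to 21 hours after acute injury. A pulse beginning at hour 24 probably follows most of that synthesis, so R can approach zero while G keeps accumulating. The groups then look alike. A pulse over hours 0 to 24 covers the expected peak, and daughters retain the label as they differentiate.

Hence, combine 500 µM EdU with 200 µM gentamicin for 24 hours, give controls EdU alone, and chase both in plain medium for 48 hours. Average labeled hair cells per neuromast within each larva, then estimate R as the treated mean minus the control mean.

This timing is inferred, with little direct evidence. Test it by pulsing during exposure, afterward and throughout.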